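A score can rise for reasons unrelated to its name, and a comparison will then favour whichever side has more of the unintended ingredient.

Memory researchers meet this when they show a picture resembling one seen earlier. Answering "new" is counted as spotting the change, but someone who cannot recall the original says "new" too. Easily forgotten pictures can thus appear to be the best discriminated, until a "similar" option separates the two routes.

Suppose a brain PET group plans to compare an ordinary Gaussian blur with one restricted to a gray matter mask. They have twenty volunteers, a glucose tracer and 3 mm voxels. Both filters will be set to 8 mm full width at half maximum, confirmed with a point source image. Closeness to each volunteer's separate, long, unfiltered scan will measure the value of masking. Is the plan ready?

Here, too, there are two routes to a good mark. A filter can resemble the unfiltered scan by respecting tissue borders, or by averaging very little. Width describes how far a filter reaches, and a mask removes many of the voxels within that reach. The masked filter therefore averages fewer, especially when voxels are about as thick as the cortex. If this score penalises blurring, masking will collect credit that a weaker ordinary filter could have earned.

No extra answer button can separate these routes, so the plan needs two more arms. One is no filtering. For the other, pass unit-variance white noise through each filter repeatedly, and narrow the Gaussian until its median output variance in gray matter matches the masked filter's. PET noise is spatially correlated, so check that match on real scans. Only an advantage over this narrower Gaussian supports a benefit from masking.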